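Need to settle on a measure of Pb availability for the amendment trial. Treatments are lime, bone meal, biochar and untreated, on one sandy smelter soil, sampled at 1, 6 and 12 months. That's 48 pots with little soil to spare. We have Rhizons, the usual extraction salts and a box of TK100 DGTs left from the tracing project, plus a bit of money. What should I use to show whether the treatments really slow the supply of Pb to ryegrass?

Use DGT, but spend the money on standard Chelex samplers, and pair them with Pb in the ryegrass. DGT responds to both pore water Pb and resupply from the solids, which is what you want to slow. I would leave the TK100s out, because their acidic exchanger releases protons and probably frees sorbed Pb at the window, imitating fast resupply. They can read several times too high, even in limed soil. Your amendments change the soil's buffering, so the bias could differ between treatments and distort the comparison.

Assuming four pots per treatment are harvested on each date, I would do this.

1. Collect Rhizon pore water a day after watering to a fixed weight. Measure pH and dissolved organic carbon, and acidify a portion for Pb. Amendments can raise dissolved Pb by releasing organic matter.

2. Cut the grass about 3 cm above the soil, then wash, dry, weigh and digest it. Report both concentration and offtake, since better growth dilutes Pb. Check titanium or aluminium too, because a little smelter soil on the leaves can swamp real uptake.

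3. Wet 30 to 50 g of fresh soil per pot to a paste near its water holding capacity and equilibrate for 24 hours. Deploy one sampler for 24 hours at constant temperature, with three blanks per batch.

4. Elute in 1 mL of 1 M nitric acid and measure by ICP-MS. Centrifuge the remaining paste and filter its pore water, so you can compare DGT and dissolved Pb at the same moisture.

Compare each treatment with the untreated pots on the same date. Lower DGT flux together with lower plant Pb is your evidence. The ratio of DGT to pore water concentration helps explain the change, but can rise even when a treatment works.

If you can't afford about 60 samplers, use them at 1 and 12 months only. The cheapest fallback is Rhizons plus 0.01 M calcium chloride (3 g in 30 mL for two hours), which tracks solubility but not resupply. Avoid EDTA, DTPA and acid extractions, which can dissolve the Pb you have stabilised.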